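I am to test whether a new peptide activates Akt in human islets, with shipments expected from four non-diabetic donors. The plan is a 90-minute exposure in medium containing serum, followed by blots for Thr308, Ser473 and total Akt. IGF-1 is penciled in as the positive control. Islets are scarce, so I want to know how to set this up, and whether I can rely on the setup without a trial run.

The control lane needs the most thought. Under these conditions IGF-1 alone can leave both sites near baseline, while IGF-1 plus the insulin sensitizer MSDC-0160 raises both. With only IGF-1, I could mistake a sound blot for a failed one. Results differ between labs, so I have to check this in our islets.

Nobody knows the cause. Chronic mTOR/S6K1 feedback might block the signal, or serum, the islets' own insulin or a faded early peak might hide it. A rescue won't settle that, since MSDC-0160 also activates AMPK and binds a mitochondrial target.

1. I'll recover the islets overnight at 37°C in CMRL-1066 with 10% serum and 5.6 mM glucose.
2. I'll allot 150 islets per condition in 1 mL of serum-containing medium with 5 mM glucose.
3. I'll compare vehicle, IGF-1, MSDC-0160 and both for 90 minutes, choosing doses by the rise at both Akt sites rather than by falling phospho-S6.
4. I'll sonicate in lysis buffer with phosphatase and protease inhibitors, divide phospho-Akt by total Akt, and compare within each donor across all four.
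5. I'll confirm that LY294002 pretreatment abolishes the rise. That shows PI3K dependence but doesn't test mTOR.

A brief IGF-1 pulse after serum starvation, with its own vehicle, is also worth trying. Lithium stays out, because it blocks the Ser473 rise in 24-hour cultures.

What can I take on trust? The recovery, lysis and normalization are workable as written. The doses, the starvation pulse and the choice of control all need a trial, so part of the first shipment goes to that.

If IGF-1 alone works reproducibly, I'll use it under those conditions. If nothing works, I'll check the ligand and blot in cells known to respond. If only the combination works, it goes beside the peptide on every blot.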